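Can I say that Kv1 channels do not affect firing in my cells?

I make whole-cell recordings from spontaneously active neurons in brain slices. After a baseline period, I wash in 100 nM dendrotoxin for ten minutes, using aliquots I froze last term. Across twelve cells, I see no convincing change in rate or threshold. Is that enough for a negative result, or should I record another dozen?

Check the toxin before adding cells. Dendrotoxin may weaken within weeks even when correctly prepared and frozen, and another dozen recordings would share that bias.

Run the same batch through your perfusion system onto a known responder, such as Purkinje cells, whose spontaneous inhibitory currents should increase. Success supports your earlier recordings. Failure cannot tell you when activity disappeared, so repeat with fresh, verified toxin and finish within about four weeks of dissolving it. That limit rests on thin evidence, and a positive control outweighs it.

Next, look for a small effect, since threshold may fall by only 1.5 to 4 mV. With fast synaptic transmission blocked, measure spontaneous rate, then inject steady current to restore the control interspike voltage. Otherwise, sodium channel inactivation can conceal the shift. Average at least 50 peak-aligned spikes per condition, read threshold at 10 V/s, and inspect each cell.

Claim little contribution to somatic firing only if the toxin worked and your confidence intervals exclude meaningful effects. Until then, report the result as inconclusive and give the aliquot age.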